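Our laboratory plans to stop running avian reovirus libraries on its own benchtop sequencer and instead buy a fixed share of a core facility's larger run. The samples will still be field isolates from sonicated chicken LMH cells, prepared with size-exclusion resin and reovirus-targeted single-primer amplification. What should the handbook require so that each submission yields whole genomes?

1. Deplete host rRNA before reverse transcription. Host nucleic acid survives resin and can leave only a few percent of reads viral, and changing sequencers does not remove it.
2. Anneal chicken ribosomal and mitochondrial probes, digest with RNase H and then DNase I, and clean up with 2.2X beads. Keep everything, because the later steps may contribute. Together they can make most reads viral.
3. Pilot your own field isolates at the facility, because a vaccine control can overstate yield. Buy the share that this pilot shows will cover every segment.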